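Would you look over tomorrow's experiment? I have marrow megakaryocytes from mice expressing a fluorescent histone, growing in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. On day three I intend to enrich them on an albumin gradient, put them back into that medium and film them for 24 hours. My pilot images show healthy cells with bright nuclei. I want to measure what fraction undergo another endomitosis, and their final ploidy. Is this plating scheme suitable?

Yes, put them back into complete medium. That step becomes a drawback when the aim is to get as many mature cells as possible to form proplatelets. For that purpose, removing serum immediately after the gradient can help, even without hirudin, apparently by arresting the cells in G1.

You are measuring endomitosis and ploidy, so you need the cells to continue cycling. Arresting them could suppress the very events you are counting. I would proceed as follows.

1. Leave the cultures in their present medium until day three.
2. Enrich them over albumin and wash them gently. Set aside a sample for starting ploidy, using CD41 staining and a DNA dye for flow cytometry.
3. Resuspend the rest in warm DMEM with your usual serum, thrombopoietin and hirudin. Seed them sparsely enough to follow individual cells, and prepare a matching dish that will not be filmed.
4. Record for 24 hours at 37 °C in 5% carbon dioxide. Take frames about every ten minutes at low illumination so that you catch chromosome condensation.
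5. Score an endomitosis when the chromosomes condense and then decondense without the cell completing division. Report 100 × cells with at least one such event / megakaryocytes followed, and list deaths and lost tracks separately.
6. Measure final ploidy and viability in both dishes. Lower values in the filmed dish would suggest that imaging is harming the cells.
7. Repeat the experiment with at least three independent marrow preparations.

Should you later want a high proplatelet yield, try serum withdrawal in separate wells. Reports from different groups disagree about its benefit, so verify it against cells from the same preparation kept in serum. Tomorrow's plating scheme needs no change.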